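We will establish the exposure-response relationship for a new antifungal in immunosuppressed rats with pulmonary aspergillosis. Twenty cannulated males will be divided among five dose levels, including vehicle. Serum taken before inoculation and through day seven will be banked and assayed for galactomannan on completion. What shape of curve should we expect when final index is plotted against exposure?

The design assumes a low starting signal, but checks that assumption only when nothing can be changed. Subjects with steady background of their own stay high whatever the treatment achieves, and removing them afterward thins groups unpredictably.

If the drug works and the rats start low, expect a falling sigmoid. However, some uninfected rabbits have unexplained, persistently high galactomannan, and rats should be checked for the same thing. If present, it would raise the curve's floor, understate efficacy, and tend to inflate the exposure target.

I recommend reading the baselines before allocation, while replacement is possible. Assay during acclimatization, ahead of cannulation, with a prespecified cutoff checked against uninfected rats. That first batch should show whether reserves are needed. Replace any animal confirmed positive on fresh serum, repeat within a day before inoculation, and randomize once the results are back. Bank only the later samples.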